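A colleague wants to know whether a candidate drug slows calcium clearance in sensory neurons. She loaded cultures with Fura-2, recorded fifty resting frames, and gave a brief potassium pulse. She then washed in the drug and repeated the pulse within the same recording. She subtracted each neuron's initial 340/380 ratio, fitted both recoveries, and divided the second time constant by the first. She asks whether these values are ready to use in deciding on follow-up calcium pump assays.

Correct the traces for baseline drift and refit them before deciding on those assays. Fura-2's two signals can fade unequally, so their ratio may creep even while calcium is constant. The drug response always comes later, when more error has accumulated. Upward creep could therefore imitate slower clearance, and downward creep could conceal it.

Take the background-subtracted ratio averaged over all the neurons, and fit D(t) = a·exp(−bt) to the fifty opening frames, permitting either sign of b. Exclude both the gap between pulses and the closing frames. Calcium may linger there, particularly if the drug works, so including them could remove the very effect she seeks.

Project D forward and multiply each neuron's ratio by D(0)/D(t). Then subtract its corrected resting mean, fit each decline from its peak A at time tp with A·exp[−(t − tp)/τ], and compare the time constants again.

The second pulse requires a long extrapolation. Trust the comparison only if unresponsive cells stay flat throughout and the conclusion survives varying b within its uncertainty.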